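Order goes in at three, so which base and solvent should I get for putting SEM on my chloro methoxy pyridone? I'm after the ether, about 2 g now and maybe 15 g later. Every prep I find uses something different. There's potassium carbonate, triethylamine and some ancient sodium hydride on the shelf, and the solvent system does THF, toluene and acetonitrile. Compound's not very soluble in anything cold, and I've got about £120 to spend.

Order DIPEA (100 mL) and anhydrous DMF (500 mL), plus SEMCl if needed. With chloromethyl ethers and methoxy pyridones, this tends to favour the ether, while the usual silver carbonate in toluene can alkylate only nitrogen. Potassium carbonate and sodium hydride also tend to give mostly N-SEM.

1. Pilot on 100 mg, since selectivity with SEMCl on your ring is uncertain. For 2 g, use 4.4 mL DIPEA and 2.7 mL SEMCl in 40 mL DMF, which should also help solubility.
2. Stir at room temperature for about three hours. A slurry is fine, but if it stalls, add more SEMCl (up to 3 equiv total) before warming to 40–50 °C.
3. Add water, extract with ethyl acetate and column with 1% triethylamine, since the ether is acid-sensitive. Expect some N-isomer.
4. Check the acetal carbon, which is near 90 ppm for O-SEM and 75 for N-SEM.

Try triethylamine in acetonitrile on 100 mg alongside. If it gives enough ether, that's your cheap route to 15 g.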